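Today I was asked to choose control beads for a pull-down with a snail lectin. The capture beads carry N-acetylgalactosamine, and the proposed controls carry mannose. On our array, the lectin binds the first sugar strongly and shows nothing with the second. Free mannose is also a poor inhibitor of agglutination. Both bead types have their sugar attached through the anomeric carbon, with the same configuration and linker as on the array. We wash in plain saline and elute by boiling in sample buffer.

What does this control have to do? It must show how much material sticks to a sugar-coated bead that the lectin does not recognise.

A blank array spot and weak inhibition can mislead when someone goes on to treat the free sugar as inert. A lectin may have a separate pocket that buries the anomeric hydroxyl, and neither test would reveal it. If I were adding dissolved mannose as a supposedly non-binding control, I would want a direct solution measurement first.

But the mannose in this experiment is all tethered, just as it was on the array, and neither washing nor elution introduces free sugar. Even if such a pocket existed, the mannose on these beads could not enter it. The array has already tested the form I intend to use, so calorimetry would not change my choice.

I will order the mannose beads and run them alongside the capture beads with equal bead volumes, protein input and washes. In the methods, I will describe them as carrying an immobilised mannoside that the lectin did not bind on the array.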